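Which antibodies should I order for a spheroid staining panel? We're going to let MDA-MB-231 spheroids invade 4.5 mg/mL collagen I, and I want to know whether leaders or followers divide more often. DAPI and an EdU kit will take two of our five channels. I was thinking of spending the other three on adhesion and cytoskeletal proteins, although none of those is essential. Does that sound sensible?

A quick readout from that panel would probably name followers as the main dividers and get the direction wrong. In these strands, DNA synthesis concentrates among followers, but cells drift tipward during G2, and leaders divide most often. The antibody you most need is therefore one against phospho-histone H3, which marks mitosis. Other labs' results are mixed, so use the panel to check the pattern in your own cultures.

1. Let the spheroids invade for 2–3 days, then pulse with 10 µM EdU for 2 hours at 37 °C.
2. Fix immediately in 3.7% formaldehyde and permeabilize with 1% Triton X-100.
3. Detect EdU first, and then stain with antibodies. Alongside phospho-histone H3, good choices for your remaining channels are Ki-67 and cyclin B1.
4. Call the leader rank 1 and score up to eight cells from the tip, pooling ranks 5–8. Count EdU-positive cells as S and phospho-histone H3-positive cells as M. Count cells with cytoplasmic cyclin B1 but no phospho-histone H3 as G2.
5. Repeat in independent preparations. Mitoses are rare, so keep scoring until you have enough at each rank to compare.
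6. Plot the S and M fractions by rank. Then calculate M/S, the number of mitotic cells divided by the number of EdU-positive cells at that rank.
7. If the raw profiles look flat, also calculate G2/S and M/Ki-67 by rank. Ki-67 marks cycling cells, and noncycling leaders can mask a shift.

If you want to claim drift in your own strands, add live tracking, because ratios cannot prove movement. Your question about who divides needs only the stains. If the S and M profiles match, EdU is a reasonable proxy for later experiments. If M/S rises toward the tip, keep phospho-histone H3 in the panel and use it to compare leaders with followers.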